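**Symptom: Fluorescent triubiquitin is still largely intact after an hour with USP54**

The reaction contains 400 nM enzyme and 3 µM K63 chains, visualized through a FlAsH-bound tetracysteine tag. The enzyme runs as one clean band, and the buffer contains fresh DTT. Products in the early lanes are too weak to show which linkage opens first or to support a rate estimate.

**Likely cause:** FlAsH impairs USP54, making cleavage read low. Using more enzyme disguises the fault, and removing free dye may not cure it.

**Remedy:** Prepare new chains with a single cysteine in a C-terminal tail on the proximal ubiquitin, and label it with TAMRA–maleimide. Fix the enzyme concentration using unlabeled chains. Before any further optimization, verify by Coomassie that labeled and unlabeled chains are consumed at similar speeds in parallel reactions. Then repeat the time course. Do not rescale the earlier data, because no correction factor has been established.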